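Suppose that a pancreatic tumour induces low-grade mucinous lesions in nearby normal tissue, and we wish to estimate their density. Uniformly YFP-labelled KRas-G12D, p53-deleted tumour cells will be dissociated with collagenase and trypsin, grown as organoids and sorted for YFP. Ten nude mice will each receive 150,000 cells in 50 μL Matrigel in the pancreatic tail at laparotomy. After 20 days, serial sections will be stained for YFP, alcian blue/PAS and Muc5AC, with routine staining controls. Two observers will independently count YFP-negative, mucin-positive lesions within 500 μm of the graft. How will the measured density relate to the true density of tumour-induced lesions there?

The count treats every YFP-negative mucinous lesion as host-derived and tumour-induced. Grafted tissue, however, also differs from normal pancreas in having received a needle and Matrigel, and no sham group subtracts their contribution. To matter, that injury would have to generate a substantial share of the lesions. A single injection can cause local acinar-to-ductal metaplasia, but in pancreas without oncogenic KRas this generally resolves and seldom yields Muc5AC-positive mucinous lesions. Normal young mice also have very few. The background at 20 days should therefore be small, and a Matrigel-only group could quantify it. Culture might alter how strongly the tumour induces lesions, but those lesions would still be tumour-induced.

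A second possibility is that graft cells lacking YFP are mistaken for host tissue. This would require unlabelled contaminants or reporter loss across entire glands. Uniform labelling followed by sorting makes either unlikely to be common, and the adjacent tumour provides an internal check on YFP staining.

The measured density should therefore approximate the true density of tumour-induced mucinous lesions within the 500 μm zone, with at most a small excess from injury or misclassification. Each lesion should be followed through the serial sections, counted once and related to the amount of host tissue examined.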